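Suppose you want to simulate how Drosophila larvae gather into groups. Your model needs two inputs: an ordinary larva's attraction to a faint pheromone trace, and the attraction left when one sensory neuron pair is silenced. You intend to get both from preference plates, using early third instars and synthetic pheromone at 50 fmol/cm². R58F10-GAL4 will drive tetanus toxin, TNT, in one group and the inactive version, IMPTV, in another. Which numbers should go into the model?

You will be tempted to enter the IMPTV score as your ordinary larva. But with this driver and this faint cue, IMPTV larvae are less attracted than larvae expressing neither toxin, although they still outperform TNT larvae. Enter their score, and your simulated animals start out too weakly attracted. The drop to the silenced value shrinks too, and every prediction about gathering inherits those errors.

So set up one more cross, giving larvae with UAS-TNT and the empty attP2 landing site in place of the driver. Match the backgrounds and run all three genotypes side by side. Call the new group's mean B, and the other two I and T. Then B − T is the total deficit, and B − I is the part lost without any cleavage of synaptobrevin. Provided that expression levels are also comparable, I − T is a cautious estimate of what synaptic block removes. Put a confidence interval on each difference.

Give your ordinary larvae B and your TNT larvae T, and use I − T when the model asks about synaptic block specifically.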